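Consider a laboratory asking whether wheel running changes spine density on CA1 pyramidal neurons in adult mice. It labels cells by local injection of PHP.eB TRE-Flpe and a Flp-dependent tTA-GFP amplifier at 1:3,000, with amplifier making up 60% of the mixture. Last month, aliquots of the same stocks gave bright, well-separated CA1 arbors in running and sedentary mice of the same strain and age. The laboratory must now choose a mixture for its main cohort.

An established mixture should be reused when the conditions that established it still hold. Retitration becomes necessary when the target changes, because labelling depends on leaky Flpe starting a feedback loop, and cell types differ in how much driver this takes. Purkinje cells, for example, need around 1:30 and would be badly undersupplied by a hippocampal recipe. Diluting the entire preparation also causes trouble, since activation responds nonlinearly to genome number.

In this case, the target is still CA1, and the stocks, concentration and animals match those already checked. The laboratory should therefore proceed at 1:3,000 without a new dilution series.

For stocks of equal titre, combine 3 µl amplifier, 1 µl thousandfold-diluted driver and 1 µl diluent or twofold-diluted infection marker. Inject about 250 nl at the established coordinates and examine native fluorescence after three weeks. Select separable neurons a little away from the injection centre, and sample the same dendritic compartment in every animal. Count spines per micrometre without knowledge of housing, then compare the groups using per-mouse averages.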